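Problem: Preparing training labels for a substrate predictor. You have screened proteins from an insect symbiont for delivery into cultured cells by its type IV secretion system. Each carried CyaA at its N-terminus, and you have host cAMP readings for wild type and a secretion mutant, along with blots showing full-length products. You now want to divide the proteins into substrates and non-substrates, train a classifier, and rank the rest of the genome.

These readings arise when a fusion reaches the host cytosol, where calmodulin activates CyaA. They therefore describe the fusion, which may behave differently from the native protein. Although type IV signals are usually C-terminal, some substrates travel efficiently only with CyaA at their C-terminus. Your classifier could learn tag tolerance along with secretion.

Repair the labels before training.

1. Keep the controlled positives. Mark every negative as inconclusive, however good its blot.
2. Build candidate–CyaA for those proteins with the same promoter and backbone, removing the intervening stop codon.
3. Confirm expression and assay wild type and mutant alongside uninfected, reporter-only and known-substrate controls.
4. Label a protein positive if either orientation reproducibly exceeds background and drops clearly in the mutant. Never average orientations or copy labels between relatives, which can prefer opposite ends.
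5. Use "translocation not detected" only when both fusions are expressed and negative while controls work. Record the sampling times.

Evidence for this effect is too sparse to supply a correction factor. Retesting will show how many of your labels change.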